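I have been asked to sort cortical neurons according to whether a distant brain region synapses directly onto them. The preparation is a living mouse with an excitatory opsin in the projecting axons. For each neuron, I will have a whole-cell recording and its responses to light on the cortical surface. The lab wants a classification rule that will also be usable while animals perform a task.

An evoked EPSP could come through a neighboring neuron, so I need to silence spiking and see what remains. My instinct from slices is to pair TTX with 4-AP, expecting TTX to eliminate all release. In vivo, however, strongly illuminated terminals keep releasing. TTX alone therefore makes the distinction, and I can spare the animal a convulsant.

For each calibration cell, I should first measure EPSP onset using 2 ms flashes of around 20 mW. Next comes topical TTX at 1 mM, about a thousand times the bath concentration, because less might not silence deep neurons. I then confirm the loss of current-evoked spikes and flash again. Persistence indicates direct input, while disappearance means none was detectable, although I could miss a weak connection.

The task rule comes from the original latencies of some 15 such cells per pathway. Direct responses should start within about 5 ms. Provided that my two classes separate well, timing can replace the drug at unchanged illumination. This has only been established in mouse motor cortex, so my own calibration matters, and weaker expression or deeper targets will require another.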